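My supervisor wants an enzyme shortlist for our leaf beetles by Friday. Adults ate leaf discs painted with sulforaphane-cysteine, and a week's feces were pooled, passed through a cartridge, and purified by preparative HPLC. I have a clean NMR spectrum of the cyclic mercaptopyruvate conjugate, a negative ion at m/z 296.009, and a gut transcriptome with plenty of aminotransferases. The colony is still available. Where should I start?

I need fresh fecal extract on the LC-MS before it touches a cartridge, with beetles on precursor-free food as controls. I'm looking for 295.025, eluting ahead of 296.009 on reversed phase. That would be the 4-amino analogue, which can spontaneously become our hydroxy compound during purification. However clean the NMR is, it cannot prove transamination.

I'll follow both peaks through cleanup and reinject the amino fraction later to see whether one replaces the other.

Then I'll feed the [¹³C₃,¹⁵N]cysteine conjugate, expecting shifts of four for amino and three for hydroxy. Both land at nominal 299, so retention times matter. The amino form's ³⁴S peak can also overlap leftover substrate at 301.

Retained nitrogen would suggest oxidation to an imine and ring closure, putting L-amino acid oxidases on Friday's list. Before cloning, I'll test gut extracts for oxygen and keto acid requirements. No amino form even in fresh, brief incubations, plus keto acid dependence, would favor aminotransferases.

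The precedent is one beetle species with no identified enzyme, so parallel routes remain possible.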